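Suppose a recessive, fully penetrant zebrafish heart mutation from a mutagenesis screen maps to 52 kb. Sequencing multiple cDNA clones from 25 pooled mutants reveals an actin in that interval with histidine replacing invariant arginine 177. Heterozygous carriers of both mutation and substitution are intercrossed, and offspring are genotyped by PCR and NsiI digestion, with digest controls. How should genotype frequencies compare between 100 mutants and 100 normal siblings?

A substitution found in mutant cDNA could have been present in the mutagenized strain all along, riding beside the true lesion. That is unlikely for an invariant actin residue, where harmless variation is scarce. It also would not alter this prediction, because the carriers have the substitution on the mutation-bearing chromosome, and only recombination could separate the two. In zebrafish, 52 kb corresponds to roughly 0.1 centimorgan, so the 400 parental chromosomes sampled in these 200 offspring should include fewer than one such recombinant on average. Causal change and close passenger would give essentially the same counts.

The cross produces arginine homozygotes, heterozygotes and histidine homozygotes in a 1:2:1 ratio. Because the mutation is recessive and fully penetrant, all 100 mutants should be homozygous for histidine 177. The normal siblings come from the remaining three quarters, so about 67 should be heterozygous and about 33 homozygous for arginine, with no histidine homozygotes. Sampling will commonly shift that split by about five fish either way.

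On the gel, every mutant should show only the histidine allele's NsiI pattern, while about two thirds of normal siblings show both patterns and one third show only the wild-type pattern. The histidine allele's frequency should thus be 100% in mutants and about 33% in normal siblings. This is the complete cosegregation expected of a recessive mutation and a change tightly linked or identical to it.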